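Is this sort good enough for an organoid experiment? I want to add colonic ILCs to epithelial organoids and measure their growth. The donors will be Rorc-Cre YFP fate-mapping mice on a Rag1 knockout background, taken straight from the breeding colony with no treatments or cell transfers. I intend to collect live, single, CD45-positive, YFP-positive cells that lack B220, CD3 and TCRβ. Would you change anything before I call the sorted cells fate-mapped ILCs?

Best answer: The Rag1 knockout background is what settles this. Your donors cannot assemble antigen receptor genes and have received no cells from other animals, so they have no mature T cells.

With immunocompetent donors, I would ask you to exclude CD5-positive cells too. In those mice, T cells share the fate label and slip through CD3 and TCRβ gates in sufficient numbers to make up close to half of a colonic ILC sort. An effect on the organoids could then come from either cell type. That contaminating population is absent from RAG1-deficient mice, and your existing gate is adequate.

Prepare the lamina propria cells, keep them cold after digestion, and set compensation with single-colour controls. Remove dead cells and doublets, select CD45-positive events, exclude your three lineage markers, and collect the YFP-positive cells into medium. Rerun a small aliquot for the normal post-sort check, then plate equal numbers per well alongside organoid-only controls.

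Keep the panel you have, and go ahead with calling them Rorc fate-mapped ILCs.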